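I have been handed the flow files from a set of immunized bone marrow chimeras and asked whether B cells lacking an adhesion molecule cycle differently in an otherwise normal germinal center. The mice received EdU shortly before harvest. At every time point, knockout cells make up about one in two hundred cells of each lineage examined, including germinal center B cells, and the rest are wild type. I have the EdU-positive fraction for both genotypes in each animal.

One in two hundred is the figure that catches my eye, especially since it holds inside the germinal center throughout the response. In an evenly mixed chimera, I would hesitate to use the wild-type cells as my yardstick. A large knockout population can take up or free enough T cell help to change how its neighbors divide, and I would need all-wild-type control chimeras to see who had moved.

Here almost every competitor that a wild-type cell meets is another wild-type cell. So few knockouts cannot redistribute enough help to move the average of all the others appreciably. The surrounding population is the normal germinal center that I was asked about.

I will therefore do the usual thing. For each mouse I will subtract the wild-type EdU-positive fraction from the knockout fraction, then give the mean and confidence interval at each time point. I should check that the rare gate holds enough events for a stable percentage. My summary will describe how knockout cells cycle among normal competitors.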